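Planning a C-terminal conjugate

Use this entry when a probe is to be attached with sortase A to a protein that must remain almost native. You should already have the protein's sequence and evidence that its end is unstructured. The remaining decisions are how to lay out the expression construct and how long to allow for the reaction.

The usual practice is to fuse the motif directly to any flexible end, but adjacent acidic residues can make ligation slow and incomplete despite that flexibility.

1. Examine about five residues before the motif, because clustered aspartates and glutamates there are the warning sign.
2. Separate any such cluster from the motif with one glycine, which changes little and can give high conversion in hours at room temperature.
3. Substitute ten glycine-serine residues when speed matters more, since ligation may then finish within an hour.
4. Run a time course with your own probe, because the evidence is limited and these times assume a large excess.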